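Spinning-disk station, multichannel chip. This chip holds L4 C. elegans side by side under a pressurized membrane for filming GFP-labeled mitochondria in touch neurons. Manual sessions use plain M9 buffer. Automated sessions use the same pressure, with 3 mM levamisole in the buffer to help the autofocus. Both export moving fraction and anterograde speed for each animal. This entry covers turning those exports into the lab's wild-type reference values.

The automated sessions contain levamisole, which roughly doubles the moving fraction even inside the same chip.

1. Separate the exports by buffer, because a pooled average would depend on how many sessions were automated.
2. Build the reference from plain M9 sessions, so that it describes untreated worms.
3. List speed and moving fraction separately, because the drug lowers anterograde speed by about a quarter while raising the fraction.
4. Film stage-matched siblings with and without drug at identical settings, because the evidence for these sizes is limited and your chip may differ.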